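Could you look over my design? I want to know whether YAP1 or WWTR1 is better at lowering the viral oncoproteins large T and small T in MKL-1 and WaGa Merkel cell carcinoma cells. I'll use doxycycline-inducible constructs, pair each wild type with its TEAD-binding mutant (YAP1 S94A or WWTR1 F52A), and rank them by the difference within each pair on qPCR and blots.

Add inducible GFP, in the same vector, to both cell lines before you start. In MKL-1, both mutants push up large T and small T transcripts and large T protein, whereas the wild types bring them down. Each pair's gap therefore exaggerates repression, and your winner could just be the protein whose mutant raises T antigen more. Mutant YAP1 raises small T protein in WaGa too, although the evidence there is only qualitative.

1. Treat biological replicates with 2 μg/mL doxycycline, keeping untreated cultures of every line.
2. Measure both transcripts on day 3, and give the remaining cultures fresh medium, with doxycycline for those being induced.
3. Blot for large T on day 6. Expect wild type to roughly halve the transcripts in MKL-1, a change that can miss significance by qPCR.
4. Express all four constructs relative to induced GFP within each cell line. If starting levels differ, use log2(induced/uninduced) minus the same quantity for GFP.

Rank YAP1 and WWTR1 by their decreases from GFP, and use the mutants to judge whether each decrease requires TEAD binding.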